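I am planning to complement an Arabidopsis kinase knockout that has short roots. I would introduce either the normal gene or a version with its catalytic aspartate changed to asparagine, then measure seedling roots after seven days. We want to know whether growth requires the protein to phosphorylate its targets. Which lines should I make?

Make four sets in the knockout background: empty vector, wild type, your asparagine mutant and a second inactive substitution. Short roots with a single mutant would leave open whether you had removed only catalysis or another function as well.

The precedent is mammalian PKCα, where asparagine and histidine at the catalytic aspartate both abolish activity, but the histidine protein is regulated more like wild type. Results vary between research groups, and your kinase is different, so take this as a reason to check. Histidine is a candidate to verify in your plant.

Confirm that both mutants lack activity. Choose lines with matched protein abundance close to the native level, and compare their turnover and solubility with wild type, using an activating stimulus if you know one. Weight the root measurements toward the more normally regulated mutant.

Restored growth with either shows that catalysis is dispensable under your conditions, although unusually long roots could indicate a bypass. Failure of both calls for ATP-binding measurements, then acute inhibition where available. Transform all four constructs together.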